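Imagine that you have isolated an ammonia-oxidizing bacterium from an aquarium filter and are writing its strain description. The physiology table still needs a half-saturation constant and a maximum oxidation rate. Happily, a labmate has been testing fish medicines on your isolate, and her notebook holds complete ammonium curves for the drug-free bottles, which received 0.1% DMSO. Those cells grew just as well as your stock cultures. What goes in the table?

Most of us would fit her controls and copy the numbers. Yet 0.1% DMSO can cut both apparent Km and Vmax by about a tenth to a third without slowing growth, seemingly more in Nitrosospira multiformis than in Nitrosomonas europaea. The evidence is narrow and mixed, so your isolate needs its own test. Split about four independent washed cultures, run curves to saturation with and without DMSO, and calculate paired ratios for each parameter. Their quotient, Vmax/Km, can hide the shift. The solvent-free values go in your table.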